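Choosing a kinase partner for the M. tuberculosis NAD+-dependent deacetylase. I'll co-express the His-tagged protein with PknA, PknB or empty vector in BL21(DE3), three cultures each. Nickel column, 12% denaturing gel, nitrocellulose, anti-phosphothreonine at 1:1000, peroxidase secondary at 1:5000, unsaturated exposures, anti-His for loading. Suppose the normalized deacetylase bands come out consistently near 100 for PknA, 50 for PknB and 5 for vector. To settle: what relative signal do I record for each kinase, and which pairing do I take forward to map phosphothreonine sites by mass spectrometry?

Record PknA as 100 and PknB as 50, with vector at 5. After background subtraction, that is 95 and 45, so PknB gives about 47% of the PknA signal. Take the PknA pairing forward for mass spectrometry.

Could the antibody be seeing unmodified protein, or phosphate added by E. coli? Both would appear equally in the vector sample, which contains the same protein from the same host. Together they account for only about 5 units, far too little to explain either kinase signal. The bands are unsaturated, normalized to anti-His and consistent across three cultures, so the roughly twofold difference is a sound basis for choosing PknA for phosphothreonine mapping.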